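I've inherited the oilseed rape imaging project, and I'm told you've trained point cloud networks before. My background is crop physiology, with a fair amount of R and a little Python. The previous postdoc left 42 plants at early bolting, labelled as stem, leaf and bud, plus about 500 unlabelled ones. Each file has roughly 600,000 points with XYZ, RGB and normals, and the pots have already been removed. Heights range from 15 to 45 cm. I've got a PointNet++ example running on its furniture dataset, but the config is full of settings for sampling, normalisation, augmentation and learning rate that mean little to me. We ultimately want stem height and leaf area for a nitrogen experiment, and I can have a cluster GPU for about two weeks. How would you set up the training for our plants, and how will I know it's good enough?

Split by plant into 30 training, six validation and six test, each spanning your heights. Centre the plants, divide coordinates by one fixed 45 cm, and scale RGB from 0 to 1. Draw 16,384 fresh points per plant each pass.

Start with Adam at 0.001, cosine decay, batches of eight and 300 epochs, upweighting stems and buds. To discourage memorising positions, train with full vertical-axis rotation and jitter (random coordinate noise), optionally adding 15 degree tilts and shifts of 0.2. Compare jitter standard deviations of 0, 2, 4, 8 and 12% of plant height, unclipped, leaving colours and normals unchanged. Noise that visibly ruins organ shapes may work best, so choose by stem IoU on clean validation plants. Vary colour too, since nitrogen changes greenness.

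Stem IoU above 0.7 is encouraging, but traits decide. Transfer predictions to the full clouds by nearest neighbour, mesh the leaves, and compare with ruler and area meter readings on twenty plants. Aim for errors under 5% for height and 10% for area, without bias between nitrogen treatments.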